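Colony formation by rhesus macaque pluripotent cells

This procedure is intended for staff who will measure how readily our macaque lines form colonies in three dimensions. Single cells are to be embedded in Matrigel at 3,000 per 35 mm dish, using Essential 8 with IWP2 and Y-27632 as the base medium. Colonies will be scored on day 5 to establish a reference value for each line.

The feature to notice is the combination of sparse embedded cells and an albumin-free medium. Human formative pluripotent stem cell-like cells die under these conditions despite Y-27632, while added albumin raises their survival to approximately that seen with CloneR. That benefit is known for human cells at this density over five days, and results differ between laboratories. It must therefore be checked in each macaque line.

1. Prepare 10 mL of complete Essential 8 containing 100 mg of human serum albumin, and filter-sterilise it. This supplies, at 1%, the component most likely to be overlooked.
2. Prepare another 10 mL without albumin. This shows whether the line needs the addition.
3. Give each batch 10 µL of 10 mM Y-27632 and 10 µL of 2 mM IWP2. Albumin is used alongside the ROCK inhibitor, and in the human cells IWP2 maintains colony shape and suppresses mesodermal differentiation.
4. Split a single dissociated preparation between the media, so that handling cannot explain a difference. Allow three dishes per medium, each with 3,000 cells in 100 µL.
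5. Combine each portion with 100 µL of Matrigel from one lot, since the lot may affect the outcome. Set it at 37°C for 30–60 minutes so that it stays in place, then add 3 mL of the matching medium.
6. Keep all supplements present until day 5, because that is the schedule for which the benefit is known.
7. Calculate 100 × colonies / cells seeded for every dish. A low percentage without albumin is not enough to classify a line as poor.
8. Where both media give few colonies, try 10% CloneR in place of albumin and Y-27632, and review dissociation, density and gel lot, since the conditions may be at fault.

Adopt albumin for lines in which it improves the count, omit it for those that do well either way, and record the medium beside each reference value.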